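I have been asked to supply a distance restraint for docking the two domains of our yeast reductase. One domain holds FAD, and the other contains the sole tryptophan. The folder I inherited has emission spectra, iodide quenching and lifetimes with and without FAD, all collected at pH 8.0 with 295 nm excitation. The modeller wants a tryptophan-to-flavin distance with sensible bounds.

A quick calculation would assign every photon to tryptophan and could give the modeller a distance that belongs to no residue. Although 295 nm skips neutral tyrosine, it excites tyrosinate, which emits at 340-345 nm. The ionized fraction is 1/(1 + 10^(pKa − pH)), so any tyrosine whose pKa has dropped from 10.5 to 8 is half ionized here. A buffer blank cannot remove that.

First I will replace the tryptophan with phenylalanine and measure that protein at matched concentration, pH and settings. Negligible emission would let me use the inherited lifetimes.

If it emits, I will titrate its absorbance at 295 nm alongside free tyrosine and fit the pKa. A transition near 8 would point to tyrosinate, though that is indirect evidence and I must exclude impurities, unfolding and flavin changes. Subtracting its spectrum is only approximate, because the mutation may alter the background.

In that case I need a donor I can excite alone. I will grow a tryptophan auxotroph, wash it, starve it for about 30 minutes and supply 7-azatryptophan before induction. Then I will excite at 310-320 nm and collect near 380 nm. Unlabelled reductase must show no band, and labelled reductase must keep its activity and kinetics.

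Next comes anisotropy decay, fitted to r(t) = r₀exp(−t/θ). A θ around 1 ns means a mobile side chain, while one matching whole-protein tumbling means a fixed one.

Donor lifetimes with FAD (τDA) and without it (τD) give E = 1 − τDA/τD, and then R = R₀(1/E − 1)^(1/6), using the half-transfer distance R₀ for the donor I actually measured. Removing FAD could change the fold, so I will cross-check against enhanced flavin emission.

Finally, R₀ scales with the sixth root of the orientation factor κ². The customary 2/3 assumes free rotation, and 0.02 would roughly halve the distance. If the donor is fixed, the modeller gets a correspondingly wide range.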